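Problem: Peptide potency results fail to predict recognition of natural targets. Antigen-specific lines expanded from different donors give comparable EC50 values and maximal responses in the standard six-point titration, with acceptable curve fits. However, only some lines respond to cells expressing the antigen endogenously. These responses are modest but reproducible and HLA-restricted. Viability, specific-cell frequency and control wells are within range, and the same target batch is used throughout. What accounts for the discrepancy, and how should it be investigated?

The likeliest explanation is that the responding lines contain a small, high-avidity subset that the titration does not resolve. A bulk EC50 describes the majority of cells, whereas natural targets usually display so little peptide that only the most sensitive respond. A subset of 5 to 10% barely changes the midpoint or maximum, and if the series ends before its response falls off, the fit absorbs it into the baseline.

Two alternatives deserve consideration. Some lines may recognize a feature peculiar to the synthetic peptide, such as an anchor substitution, modification or impurity. Lines may also differ in their dependence on adhesion or costimulation, or their sensitivity to inhibitory ligands on the targets.

Investigate in this order:

1. Compare raw responses at the lowest dose with unpulsed controls. A residual response confined to target-reactive lines supports a sensitive subset.
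2. Extend the titration from 10 µM to 1 pM in half-log steps, changing tips each time. Use more cells and replicates at low doses, with matched blanks, and look in the raw curves for a shoulder similar in size to the natural-target response. Compare lines by a prespecified endpoint: the lowest concentration giving at least twice background before subtraction, with the preceding doses also positive. Larger responses or cleaner blanks lower this endpoint without any change in avidity, so confirm that backgrounds are comparable and that the shoulder persists after scaling each curve to its maximum, per cell plated.
3. Sort CD137-positive cells after overnight contact with natural targets, then expand and titrate them. A much lower EC50 than the parent line's confirms the explanation and provides an enriched line.
4. If the extended curves still match, test a fresh, high-purity batch of the exact native epitope. Lines that respond poorly should be rederived with that peptide.
5. Titrate peptide on the natural targets themselves. If the nonreactive lines underperform only here, examine ICAM-1, CD58 and PD-L1, and try PD-1 blockade. Pretreating targets with IFN-γ for 48 hours can expose borderline recognition, although it also alters processing.

For future selection, report the background-subtracted response at a validated low dose as a fraction of the maximum, alongside the endpoint and EC50. If no peptide measure predicts recognition, screen directly on natural targets, with antigen-negative and HLA-blocked controls.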